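At the first position of a messenger RNA's tail, sequencing after ligation and PCR can find uridine as often as adenosine. Other methods find it there rarely. The discrepancy is unexplained, and deeper sequencing cannot settle it, because every read comes through the same preparation.

Chemists face a similar difficulty when they rank weak binding by following a proton's NMR signal. A different proton on the same molecule can give a different order, again for unknown reasons, and a combined fit conceals the dispute. In each case, precision within one approach says nothing about agreement between approaches.

Consider a worked case.

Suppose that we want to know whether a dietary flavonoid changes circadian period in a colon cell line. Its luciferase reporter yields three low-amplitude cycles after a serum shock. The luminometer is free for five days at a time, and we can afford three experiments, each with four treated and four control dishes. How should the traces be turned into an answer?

The dishes are the reads, and the landmarks on each wave are the protons, several probes of supposedly one quantity. In weak rhythms they can indicate both significant shortening and significant lengthening, probably because a changing waveform moves each differently. Choosing one would overstate our certainty, and averaging would hide the conflict as the combined fit does.

Record for at least 108 hours. Remove spikes and the first 12 hours, subtract a centred 24-hour moving average, and smooth over three hours. Within hours 24 to 96, obtain separate periods from a damped cosine, peaks, troughs, rising mean-crossings and falling mean-crossings. Test each with 10,000 label permutations within experiments and a Bonferroni correction. Where directions agree, give the range of effects. Where significant effects are opposed, report that the direction depends on the method and remains unresolved.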